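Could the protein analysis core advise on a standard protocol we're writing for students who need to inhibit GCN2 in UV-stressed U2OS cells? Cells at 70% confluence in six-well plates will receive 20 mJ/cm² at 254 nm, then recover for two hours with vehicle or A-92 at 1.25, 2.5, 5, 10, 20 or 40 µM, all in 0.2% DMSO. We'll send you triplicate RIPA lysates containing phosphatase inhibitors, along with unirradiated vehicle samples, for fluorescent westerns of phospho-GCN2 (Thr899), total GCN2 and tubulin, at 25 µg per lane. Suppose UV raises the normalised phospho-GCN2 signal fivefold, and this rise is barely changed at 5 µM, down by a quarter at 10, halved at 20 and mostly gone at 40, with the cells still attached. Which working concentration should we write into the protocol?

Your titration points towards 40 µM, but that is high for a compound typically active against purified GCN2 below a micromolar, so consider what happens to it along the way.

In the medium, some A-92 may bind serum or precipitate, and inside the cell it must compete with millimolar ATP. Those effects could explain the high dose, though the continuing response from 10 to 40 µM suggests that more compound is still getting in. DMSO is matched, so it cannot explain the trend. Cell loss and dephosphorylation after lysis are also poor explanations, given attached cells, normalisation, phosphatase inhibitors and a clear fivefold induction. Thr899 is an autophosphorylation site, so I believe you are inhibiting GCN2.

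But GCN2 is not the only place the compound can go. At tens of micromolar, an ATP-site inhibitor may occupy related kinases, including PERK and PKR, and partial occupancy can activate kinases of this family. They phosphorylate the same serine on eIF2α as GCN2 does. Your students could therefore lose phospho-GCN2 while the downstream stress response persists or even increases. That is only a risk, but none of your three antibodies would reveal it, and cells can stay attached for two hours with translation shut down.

How little drug could you use, then, and still stop the signal? Every unnecessary doubling invites more off-target activity, and erasing Thr899 phosphorylation is worthwhile only if blocking the pathway requires it. Nothing you have measured establishes that requirement, although nothing in the curve hints that a low dose would suffice either.

This is where a small amount of experimental evidence on the compound has to stand in for deduction. In UV-treated U2OS cells, roughly 5 µM can abolish the rise in eIF2α phosphorylation while hardly touching phospho-GCN2, and a dose only about fourfold higher can provoke eIF2α phosphorylation on its own. The reason is unsettled and not every laboratory finds the same behaviour, so treat 5 µM as a candidate to test.

Have us probe all your lysates, down to 1.25 µM, for phospho-eIF2α (Ser51) and total eIF2α. Send unirradiated cells treated with each dose for two hours as well, so that we can distinguish drug-induced stress from incomplete inhibition. Then specify the smallest dose that removes the UV-induced rise without lifting the resting level. The protocol should tell students to judge inhibition by that ratio, since the phospho-GCN2 band may remain strong when the drug is working.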